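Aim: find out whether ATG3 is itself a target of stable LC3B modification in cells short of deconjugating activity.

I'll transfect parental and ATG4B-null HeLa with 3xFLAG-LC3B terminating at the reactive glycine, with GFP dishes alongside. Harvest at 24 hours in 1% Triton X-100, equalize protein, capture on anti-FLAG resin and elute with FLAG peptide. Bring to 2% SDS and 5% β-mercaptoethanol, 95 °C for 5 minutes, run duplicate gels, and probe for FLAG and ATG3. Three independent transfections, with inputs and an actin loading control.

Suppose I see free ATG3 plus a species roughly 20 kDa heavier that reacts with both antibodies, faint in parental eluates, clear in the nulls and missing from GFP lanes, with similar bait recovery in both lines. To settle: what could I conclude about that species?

ATG3 is the E2 for LC3B, so it normally carries LC3B as a thioester on its catalytic cysteine. That intermediate would be captured on the resin, react with both antibodies and run at about this size. Could it account for the band?

It would have to survive sample preparation. However, 5% β-mercaptoethanol is roughly 0.7 M thiol, an enormous excess, and five minutes at 95 °C in 2% SDS unfolds the protein and exposes the bond. Heating with thiol is the standard way to discharge E2 thioesters, while amide bonds remain intact. A clear, reproducible band after this treatment is not credibly the catalytic intermediate. Disulfides and noncovalent complexes would also have come apart.

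The remaining observations fit together. The shift matches one 3xFLAG-LC3B, roughly 17 to 20 kDa on a gel. Reactivity with both antibodies places ATG3 and the bait in that species, and its absence from GFP lanes argues against resin background. Free ATG3 in the eluate is expected, from noncovalent binding to the bait and from thioester discharged in the sample buffer. Similar bait recovery means the stronger band in the nulls is not just a better pull-down.

Conclusion: the species is ATG3 bearing a single LC3B through a stable covalent bond, distinct from the thioester, and more of it is recovered when ATG4B is missing, consistent with ATG4B removing it. ATG3 is therefore a target of stable modification by the expressed LC3B in these cells. An isopeptide bond to a lysine is the likely linkage, although the blots do not identify the residue.

Proceed as designed, and quantify the conjugate relative to recovered bait across the three transfections.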